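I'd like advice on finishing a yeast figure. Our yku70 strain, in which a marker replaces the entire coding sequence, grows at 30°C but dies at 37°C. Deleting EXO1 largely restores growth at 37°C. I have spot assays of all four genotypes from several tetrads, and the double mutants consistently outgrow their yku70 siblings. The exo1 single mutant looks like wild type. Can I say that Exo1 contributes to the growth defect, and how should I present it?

Many heat-sensitive mutants make an unstable protein, so anything that brings that protein back can look like rescue by a deleted pathway. With those alleles, you would measure the protein at the high temperature before interpreting growth. Your strain lacks the whole YKU70 coding sequence, however. It has no Yku70 to regain, and a blot would add nothing. Read the cross in the ordinary way.

1. Grow all four genotypes at 30°C, using independent spores for each, and adjust the cultures to equal density.

2. Spot tenfold dilutions at 30°C and 37°C, keeping the genotypes together on each plate and photographing them at the same time.

3. Show both temperatures, and state how many segregants you tested and that improved growth followed the exo1 marker.

4. For the customary complementation control, return EXO1 on a low-copy plasmid alongside an empty vector. Heat sensitivity should return with the gene.

Your data support saying that Exo1 contributes to the growth defect of cells lacking Ku. That fits its known role in resecting poorly protected telomeres.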